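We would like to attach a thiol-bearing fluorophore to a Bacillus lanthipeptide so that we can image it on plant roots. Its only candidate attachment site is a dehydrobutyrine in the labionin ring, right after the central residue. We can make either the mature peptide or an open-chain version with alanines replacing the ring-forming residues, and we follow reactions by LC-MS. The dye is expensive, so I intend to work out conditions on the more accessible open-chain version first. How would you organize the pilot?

Test both forms from the start, because the open chain could persuade you to abandon a usable site. Dehydrobutyrine in a linear peptide accepts thiols poorly. Closing a labionin beside it can greatly accelerate addition, even with a quaternary carbon next door. Local distortion is the likely, though unproven, reason.

Confirm that the open chain is dehydrated, and establish labionin in the mature form by LC-MS of a derivatized hydrolysate. If your synthetase can join a histidine to this site, replace that histidine, since the linkage consumes your handle without shifting the mass.

Use β-mercaptoethanol as a cheap stand-in. Combine 10 mM thiol with 10 µM peptide in 20 mM Tris, pH 8.0, at 37 °C. After one and five hours, divide the +78.01 Da signal by the sum of modified and unmodified signals. The mature form may pass 70% while the open chain shows nothing, and this would not imply unclosed rings or residual dehydroalanine.

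These expectations have a narrow basis, so check your actual dye on a small scale before committing the batch.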